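A fly geneticist might reasonably take a normal-sized PCR band to mean that a transposon has left its gene unharmed. Yet such a line can lack detectable protein, possibly owing to a tiny regulatory lesion elsewhere. Selecting by band size throws that mutant away.

Someone sorting a larval zebrafish heart's outer cells might likewise reject everything carrying a muscle signal. Some authentic outer cells on the ventricle carry it faintly, and nobody knows why. In both fields, an inflexible definition removes one particular kind of true case.

**Exercise**

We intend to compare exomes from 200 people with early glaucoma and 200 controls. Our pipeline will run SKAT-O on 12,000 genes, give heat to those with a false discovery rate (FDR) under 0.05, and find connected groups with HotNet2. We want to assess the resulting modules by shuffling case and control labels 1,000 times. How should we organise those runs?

**Solution**

Every run inherits an early, all-or-nothing selection, and selections tuned to clear positives sacrifice marginal ones. Causal genes just short of significance are our normal-band mutants and faintly glowing cells. Losing them could make a real module seem absent, however many shuffles we buy. Moreover, HotNet2 may fail below 20 genes, and shuffled data will usually supply none.

Fix the selection before booking computer time. HotNet2 works as a sieve for a short ranking, so retain network genes at FDR < 0.5 or, in the usual event that fewer than 20 pass, the leading 20. Heat only these, using −log p. Local FDR inflections are unreliable substitutes, and lists of 50 or 100 can drive precision under 50%. Then repeat the entire pipeline for each shuffle, choosing the genes afresh by this rule.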